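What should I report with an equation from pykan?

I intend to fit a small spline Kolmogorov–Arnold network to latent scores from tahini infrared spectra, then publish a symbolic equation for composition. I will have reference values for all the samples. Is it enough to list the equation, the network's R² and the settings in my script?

Best answer: People usually fix a seed and convert once, but on tahini spectra identical reruns can yield excellent or useless equations while the network's R² never moves.

Try ten seeds, repeating three about six times, including the one you publish. Save each equation at once. On validation data, score its accuracy and its fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², for equation predictions e and network predictions n. Report spreads within and across seeds separately, count the failures, and pick your equation on both scores before touching the test set.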